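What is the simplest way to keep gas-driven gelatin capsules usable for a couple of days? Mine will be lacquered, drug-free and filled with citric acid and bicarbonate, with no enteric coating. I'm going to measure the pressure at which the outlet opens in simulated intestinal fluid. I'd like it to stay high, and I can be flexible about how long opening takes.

Leave the citric acid monohydrate undried, and assemble and foil-seal your capsules at 15–19% relative humidity. Store them at room temperature for three days at most, without desiccant, which leaves gelatin brittle. They will open later, at about the same pressure.

Pre-drying the acid is tempting, but it slows the pressure build-up and sacrifices over half your burst pressure. Reserve it for when timing must hold, and then restore pressure with Tecoflex, enteric covering and half an hour in simulated gastric fluid. For your purpose, just dry the air.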